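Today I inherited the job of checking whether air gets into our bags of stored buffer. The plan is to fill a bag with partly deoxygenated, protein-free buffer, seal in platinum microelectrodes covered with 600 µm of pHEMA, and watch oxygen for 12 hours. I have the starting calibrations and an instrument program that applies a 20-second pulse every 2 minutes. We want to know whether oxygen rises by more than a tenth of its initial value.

I am looking for a rise, and these electrodes can produce one just by being read. The existing program could add about two-thirds to the signal over a day, or a third during my run, so a sound bag might fail. Hourly pulses should add only about 3% a day. Giving oxygen time to diffuse back is therefore too weak a rule, and I need to ration pulses.

I will allow 2% drift. At approximately 0.1% each, I can afford 20 pulses, which puts them at least 36 minutes apart across 720 minutes. Slow leakage needs nothing faster.

I do not yet know that this loosely established rate fits our sensors. I will keep three at 36 minutes and three at 60 minutes in air-saturated buffer at one temperature for 12 hours. From each pulse I will average the final 5 seconds, then fit magnitude against time. Percentage gain per pulse is 100 × slope × interval / starting magnitude. If drift or scatter is excessive, I will read less often. I will also compare air-saturated readings before and after the bag test before blaming the bag.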